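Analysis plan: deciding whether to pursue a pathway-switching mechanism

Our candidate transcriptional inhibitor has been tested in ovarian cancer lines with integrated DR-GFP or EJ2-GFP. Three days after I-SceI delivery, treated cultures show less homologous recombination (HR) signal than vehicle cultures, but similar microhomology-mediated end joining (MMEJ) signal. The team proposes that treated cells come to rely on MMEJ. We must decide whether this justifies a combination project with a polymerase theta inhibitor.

The proposal depends on MMEJ really being spared. A drug that generates GFP independently of the nuclease can replace the signal lost through inhibition, and neither extra replicates nor transfection normalization will expose this. Evidence for the artifact is narrow, so we will test for it directly.

1. Establish background before anything else. Both lines will receive drug or vehicle, each with and without I-SceI, at the original dose and duration.

2. Read the nuclease-free samples first. If they match, the existing comparison stands. If the drug adds appreciable signal relative to that induced by I-SceI, label that result confounded and continue below. Subtracting each treatment's background gives only a rough estimate, since additivity is uncertain.

3. Linearize non-replicating reporter plasmids in vitro. Use separate colors for HR, MMEJ, non-homologous end joining (NHEJ), and transfection. For MMEJ, use 6-base microhomologies recessed 10 bases from the break to favor dependence on polymerase theta.

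4. Pretreat the parental cells for about two hours, transfect, and run flow cytometry at 24 hours. Verify that cell cycle profiles remain unchanged. Transfect intact reporters in parallel under every treatment to correct for altered expression.

5. Calculate F = (reporter-positive count × mean reporter intensity)/(marker-positive count × mean marker intensity). Compare percent repair, 100 × F(cut)/F(intact), between drug and vehicle.

6. Validate the reporters. Blocking polymerase theta should remove most MMEJ signal. Blocking DNA-PKcs should almost eliminate NHEJ and increase HR and MMEJ severalfold. Neither check detects background caused by our candidate.

We will pursue pathway switching only if MMEJ is preserved in a measurement free of drug-induced background. If both pathways fall, we will reconsider the combination's rationale. Plasmids lack native chromatin and replication, and their drug exposure is shorter, so they can support but cannot prove inhibition at chromosomal breaks.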